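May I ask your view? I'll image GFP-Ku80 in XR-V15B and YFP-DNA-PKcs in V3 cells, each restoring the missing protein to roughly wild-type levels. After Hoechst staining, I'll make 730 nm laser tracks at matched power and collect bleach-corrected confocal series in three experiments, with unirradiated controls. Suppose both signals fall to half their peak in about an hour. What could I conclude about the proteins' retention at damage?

Let's ask what sets the brightness of a track. It reflects how many binding sites remain and how fully they are occupied. Diffusion across a micron takes roughly a second or less, and recruitment takes seconds, against our hour-long decline. Molecules exchanging every few minutes could thus turn over tens of times during that hour, so we are measuring net occupancy.

Could the two hosts repair at different rates? Both are Chinese hamster lines, and we have corrected each one's end-joining defect at roughly normal protein levels. To hide a true twofold difference between the proteins, the lines would need an opposing difference of about twofold. Modest clonal variation is likelier than that coincidence, especially as DNA-PKcs binds through Ku, so we already expect them to track together.

Could we exhaust the protein? A track might contain roughly a thousand breaks or more, against very roughly tens of thousands of molecules or more per nucleus. Heavy damage could draw down the pool and flatten the peak, but strong dimming of the surrounding nucleoplasm would reveal that, and a twofold decline in both argues against persistent saturation.

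We can conclude that Ku80 and DNA-PKcs show similar net retention at laser damage, each falling by half in about an hour under these conditions. That fits their acting together and clearing as repair proceeds. It doesn't establish that individual molecules stay for an hour or leave as one complex. If we want molecular residence times, we need FRAP on the tracks.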